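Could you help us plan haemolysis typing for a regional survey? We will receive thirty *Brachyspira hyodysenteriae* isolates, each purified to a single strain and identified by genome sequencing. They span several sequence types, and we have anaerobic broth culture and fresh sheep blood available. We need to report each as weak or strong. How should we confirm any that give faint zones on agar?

The usual fear is that a faint zone comes from another *Brachyspira* species, but purification and sequencing have dealt with that.

My concern is choosing one assay for strains with different backgrounds. When working ranges differ, a fixed protocol understates whichever candidates it fits badly. Microscopists meet this with the P2X7 receptor: extracted by the rodent recipe, the human version can seem to have floppy parts, when it needs more sterol additive. For you, the tempting fixed choice is culture density, and it could inflate the survey's count of weak isolates.

An isolate of this species can be weak on agar and at OD600 0.25, yet as active as a strong reference at 0.55. The cause hasn't been identified. Collect supernatants at both densities from independent cultures, with matched strong and weak controls, and test them on washed erythrocytes, diluting if lysis saturates. Attend first to faint isolates outside the main weak lineage. Report "weak" only for those clearly below the reference at both densities, "strong, density dependent" for those that catch up, and "unresolved" wherever the later harvest is missing.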